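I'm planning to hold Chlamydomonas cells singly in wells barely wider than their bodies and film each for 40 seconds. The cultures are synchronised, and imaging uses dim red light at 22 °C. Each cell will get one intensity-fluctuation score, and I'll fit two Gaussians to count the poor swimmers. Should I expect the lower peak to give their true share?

Steering towards the lamp is the obvious concern, but dim red light largely avoids phototaxis.

I'd think harder about judging a confined individual from one short average. Whenever individuals move between states that last about as long as the observation, a uniform population can split into two peaks. Repeats give the same split, because they catch similar numbers in each state.

Flagellated bacteria in tight traps do alternate between vigorous and slow motion, so their lower peak overcounts slow cells. Walls may hinder their flagellar bundling, and your algae don't form bundles, so I can only suspect something similar. If they do pause in the wells, expect too many apparently poor swimmers.

To find out, separate time spent slow from cells that stay slow. Film for several minutes, and slide a window along each intensity trace, starting with 5 seconds. Divide each window's standard deviation by that of an empty well. If the pooled values form two modes, set a threshold where the fitted, weighted Gaussians cross, and plot individual traces against it. If no cells switch, keep your original scores. Otherwise, report persistently slow, switching and persistently fast fractions, with the observation time.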